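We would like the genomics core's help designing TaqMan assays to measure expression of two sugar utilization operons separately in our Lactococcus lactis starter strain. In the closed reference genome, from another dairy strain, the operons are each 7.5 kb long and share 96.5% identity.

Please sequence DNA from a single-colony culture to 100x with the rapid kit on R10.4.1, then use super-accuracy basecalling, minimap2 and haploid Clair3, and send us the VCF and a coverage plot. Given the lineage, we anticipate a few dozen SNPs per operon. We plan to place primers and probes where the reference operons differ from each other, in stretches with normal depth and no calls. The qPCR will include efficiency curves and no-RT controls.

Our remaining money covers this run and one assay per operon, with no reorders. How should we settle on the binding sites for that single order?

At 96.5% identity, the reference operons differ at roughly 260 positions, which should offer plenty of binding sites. But would a stretch with no calls necessarily match your strain? You expect dozens of SNPs within two long, very similar copies. Wherever a cluster of them makes one copy resemble the other, reads that lack unique flanking sequence may align to the wrong operon and dilute the true allele. Haploid Clair3 has to choose one base from that mixture and may report nothing. An exchange of reads can leave coverage looking ordinary, and greater depth would only repeat the bias.

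That puts your single order at risk. A hidden SNP could weaken binding or let an assay detect both transcripts, and an assay that detects both can still have a good efficiency curve and a clean no-RT control.

I would keep the run as planned, then build a separate consensus for each operon from reads extending well into its unique flanks. Design the primers and probes on differences between those two sequences. Order once the base counts at each site show ample, nearly unanimous support from that copy's anchored reads.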